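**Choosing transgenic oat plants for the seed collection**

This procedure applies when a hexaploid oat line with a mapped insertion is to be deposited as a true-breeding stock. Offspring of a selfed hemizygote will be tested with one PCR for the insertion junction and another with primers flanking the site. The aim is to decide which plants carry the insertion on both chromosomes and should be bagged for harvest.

Two bands alone do not justify discarding a plant as hemizygous. When both target copies are too long to amplify, flanking primers can yield a same-sized product from a related locus, thought to be a homeolog. Such miscalls are documented at one T-DNA site in Camelina sativa. Oat also has close copies of most loci, so we check each unproven assay.

1. **Genotype at least 12 carriers.** About a third should be homozygous. If roughly that share lacks the flanking band, keep the assay and score normally. If few or none do, continue, since counts cannot show whether homozygotes are concealed or absent.

2. **Sequence both products from each two-band plant.** This is the critical step, and it takes two reads per plant. Never substitute a sibling's read or an earlier primer validation, because primers that fail in homozygotes still read on target in hemizygotes. Include a wild-type flanking product as the control.

3. **Align each flanking read to the genomic part of the junction read.** Cover bases that differ between related copies, since shared bases cannot identify the locus. Agreement supports hemizygosity. Consistent disagreement identifies an off-target band and, when the wild type agrees, a probable homozygote.

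4. **Replace primers that give off-target products.** Both widen the interval and add 3' mismatches to the homeologs, so that the new pair discriminates better.

5. **Retest with controls.** Score carriers that now lack the flanking band as homozygous only if wild type and on-target siblings still produce it, because a failed assay also gives an empty lane. Bag those homozygotes.

6. **Change lines if every carrier reads on target.** Suspect an abnormal insertion, which may also have a junction that will not amplify. The pattern remains unexplained, and a lethal deletion or rearrangement is a possibility that has not been tested. Set the line aside and begin with another insertion.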